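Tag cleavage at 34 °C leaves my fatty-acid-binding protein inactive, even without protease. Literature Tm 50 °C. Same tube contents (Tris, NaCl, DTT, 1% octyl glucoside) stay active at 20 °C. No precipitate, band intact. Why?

My best bet is that octyl glucoside lowers your protein's Tm enough to unfold it at 34 °C. At 1% it's above its CMC of roughly 0.7%, and micelles can strip stabilising lipid and keep unfolded protein soluble. The literature Tm was probably measured without detergent.

- Detergents shift Tm either way depending on the protein, so check. Hold aliquots at 20 and 34 °C with and without detergent, then remove it before assaying, since it can compete for ligand. Loss only in warm detergent confirms the cause.
- For the next preparation, omit the detergent, which these proteins rarely need, and cleave at 20 °C for a few hours or 4 °C overnight.
- If the detergent-free sample also dies, measure your construct's Tm in the cleavage buffer by CD or intrinsic fluorescence, and cleave cold, at least 10 to 12 °C below it, with more protease if needed.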